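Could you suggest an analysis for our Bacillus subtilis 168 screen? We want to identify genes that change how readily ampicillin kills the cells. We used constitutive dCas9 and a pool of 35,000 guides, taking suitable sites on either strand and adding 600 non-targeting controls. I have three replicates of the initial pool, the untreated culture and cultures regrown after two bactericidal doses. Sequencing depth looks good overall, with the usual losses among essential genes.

Those losses determine how you should proceed. The missing guides are probably the ones pairing with the coding strand, which repress strongly. Look for surviving template-strand guides against the same genes. Their mild repression is nearly neutral in most places, but at ribosomal and other highly dosage-sensitive genes it gives you partial loss-of-function alleles. If you filter them out, you may lose a whole class of protective hits.

First, annotate every guide by strand and keep the classes separate throughout. Use your 600 controls as the null. Adding template-strand guides to it would introduce bias.

Next, use frequencies to obtain log2(untreated/initial) for baseline fitness and log2(ampicillin/untreated) for each dose. Find the untreated count below which your replicates stop agreeing, and make that your cutoff.

Wherever two or more coding-strand guides pass, average their responses. For essential genes whose strong guides are gone, average the template-strand guides and flag the score accordingly. Report flat results as inconclusive, since the knockdown may be insufficient. Compute Z = (gene mean − null mean)/null standard deviation, run a Mann-Whitney test of each gene's guides against the controls, and correct for multiple testing.

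Now plot the template-strand guides by functional class, because a genome-wide histogram will be dominated by inactive ones. I expect ribosomal guides to sit above the controls, especially at your higher dose, probably through slower metabolism or persistence. Cell wall and replication knockdowns may go the other way. Direct support comes from just one other species, so measure the shift in yours.

Finally, see whether enriched guides carry a modest baseline cost, as real knockdowns should. Slow growers can also gain apparent advantage because your untreated pool completed more doublings. Build a few inducible knockdowns, ideally of genes last in their operons, tune them to about 50–90% of control fitness without drug, and measure survival by absolute colony counts.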